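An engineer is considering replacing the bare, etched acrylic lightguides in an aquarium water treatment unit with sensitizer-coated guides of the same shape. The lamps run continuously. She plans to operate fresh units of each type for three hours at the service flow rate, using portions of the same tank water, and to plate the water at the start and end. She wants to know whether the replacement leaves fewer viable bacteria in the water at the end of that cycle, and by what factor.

Begin with what sets the final count. Cells can disappear from the viable count through processes that need no light, through the action of light alone, and through photosensitization. Successive surviving fractions multiply, so their logarithms add. Define the log reduction as R = log10(starting count/final count).

For illuminated bare guides, R(bare) = Db + H, where Db is the dark loss with that surface and H is the contribution of light alone.

For illuminated coated guides, R(coated) = Dc + H + P, where Dc is the dark loss with the coated surface and P is the sensitizer's light-dependent contribution.

Subtraction gives R(coated) − R(bare) = P + (Dc − Db).

This difference misleads when someone wants P and the two dark losses are unequal. For example, bare roughened acrylic halves an E. coli count in buffer within a couple of hours in the dark, while acrylic coated with ZnF16Pc scarcely changes it. The difference then falls about 0.3 log short of P, and isolating P requires a coated dark baseline.

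The engineer, however, is asking how many bacteria remain in the water after a change of parts. If the coating gives up some loss that the bare guides provided, that is a real cost of the change. If it adds some, that is a real benefit. The term Dc − Db therefore belongs in her answer, and the direct difference is exactly what she needs.

She should run at least three illuminated units of each type for the full three hours, calculate R for each, and take Δ = mean R(coated) − mean R(bare), with a confidence interval from the replicates. For equal starting counts, the bare unit leaves 10^Δ times as many viable bacteria as the coated one.

She should go ahead with the lit comparison as planned and favour the coated guides if the interval for Δ lies above zero.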